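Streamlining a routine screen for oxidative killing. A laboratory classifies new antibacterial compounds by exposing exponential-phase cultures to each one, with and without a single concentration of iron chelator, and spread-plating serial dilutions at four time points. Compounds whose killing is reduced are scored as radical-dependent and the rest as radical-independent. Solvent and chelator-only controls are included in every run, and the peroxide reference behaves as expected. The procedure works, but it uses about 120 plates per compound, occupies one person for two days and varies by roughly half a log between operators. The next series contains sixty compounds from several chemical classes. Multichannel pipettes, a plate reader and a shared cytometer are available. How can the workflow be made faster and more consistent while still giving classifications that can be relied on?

Move to 96-well exposures with drop plating, and confirm classifications with a second test. Chelation alone cannot establish radical dependence, because it also slows growth and can alter a compound's uptake or activity. Nor does lack of rescue establish independence: dipyridyl that is harmless alone can increase radical signal and killing with a membrane-active compound, even when the peroxide reference works. This varies between compounds, so check yours.

Measure MICs with and without chelator in the plate reader, then choose doses giving about a three log kill. Make tenfold dilutions by multichannel (20 into 180 µL) and spot 10 µL in duplicate on well-dried square plates. Keep time zero and two later points, chosen from your existing curves. This should need about four to six plates per compound. Wash cells first if drug carryover inhibits the lowest dilutions.

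For consistency, fix the starting OD, aeration and mixing, change tips at each dilution, and count spots with 3 to 30 colonies. Retain your controls, and have two operators validate the format against spread plates using six to eight compounds.

Run three independent cultures and score rescue relative to the matching controls, treating one log or more as a provisional positive and borderline results as unresolved. Retest these, plus negatives from each chemical class, at a second chelator concentration and anaerobically, or in a catalase and peroxidase deficient strain. Report chelator-only evidence as "chelator-protected" or "not protected, unresolved".

Plate reader regrowth times are quicker for triage, but mistake delayed recovery for killing. Staining does not reliably track colony formation, so save the cytometer for negatives, membrane-active ones first. Before calling radicals unnecessary, confirm that chelator returns hydroxyphenyl fluorescein signal to baseline in treated cells (include no-dye controls) and that killing persists anaerobically.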